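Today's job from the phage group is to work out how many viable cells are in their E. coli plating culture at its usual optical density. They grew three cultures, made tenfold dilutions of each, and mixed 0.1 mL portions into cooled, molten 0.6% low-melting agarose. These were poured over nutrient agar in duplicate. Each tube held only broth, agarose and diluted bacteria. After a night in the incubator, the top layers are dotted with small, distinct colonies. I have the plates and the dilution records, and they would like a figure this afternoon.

Seeing 0.6% agarose in a phage lab makes me pause. In a plaque assay, I would question both the material and the percentage. Dilute agarose can give plaques half the width of those in equally dilute agar, or less, and fewer of them. Even ordinary agar at 0.5–0.75% can understate a phage titer severalfold. For that work I would begin with 0.3% agar and make sure that the count had leveled off as the gel got softer.

Does any of that reach these plates? A plaque grows only as phage pass from one cell to the next, and a firm gel probably hinders their passage. These tubes, however, contained no phage. I am counting colonies, each formed by a cell dividing where it was trapped, and the small nutrients it needs pass readily through the gel. Embedded colonies are normally small. An ordinary viable count is therefore right, and nothing needs repouring.

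First I will choose, for each culture, the dilution with roughly 30 to 300 colonies per plate. Then I will count under good light with a magnifier, including both buried and surface colonies. As a check on the pipetting, I will see whether neighboring dilutions differ by about tenfold.

Next I will average each pair of duplicates and calculate CFU/mL = mean colonies ÷ (0.1 mL × dilution), writing the dilution as a fraction such as 10⁻⁶. That gives me one value for each of the three cultures.

Finally I will send the group the mean and spread of those values, together with the optical density and growth conditions they apply to. I will call them colony-forming units, because cells that are stuck together produce a single colony. They can have their figure this afternoon from the plates already on my bench.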